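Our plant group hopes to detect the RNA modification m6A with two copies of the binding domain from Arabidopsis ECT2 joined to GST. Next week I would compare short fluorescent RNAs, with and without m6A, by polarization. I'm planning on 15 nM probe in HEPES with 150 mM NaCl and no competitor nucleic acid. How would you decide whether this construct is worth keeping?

Compare several salt concentrations before judging it. Titrate the protein from low nanomolar to several micromolar against both RNAs at 150, 300 and 400 mM NaCl.

The precedent is a GST fusion with three MBD1 domains, which binds methylated DNA. Measured by polarization on short probes without competitor, it has almost no preference at 150 mM and a clear one at 300–400 mM. Results are mixed across labs, and your construct needs its own test. Should it behave similarly, your planned buffer would hide its selectivity.

Look for a wide gap with a strong signal, then confirm linearity using mixtures of 0–100% modified RNA.

The scientist writes back, "Does anyone actually know why salt would help?"

The expert replies, "The cause isn't settled. One guess is that extra domains strengthen nonspecific binding, which salt suppresses. You can choose a buffer without resolving that. Stay at 150 mM if your RNAs separate well there, and otherwise move to the salt that separates them best."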